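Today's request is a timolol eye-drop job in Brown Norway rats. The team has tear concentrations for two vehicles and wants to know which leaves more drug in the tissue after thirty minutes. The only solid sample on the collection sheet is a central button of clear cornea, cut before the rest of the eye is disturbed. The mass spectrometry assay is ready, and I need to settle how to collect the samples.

Timolol and pigmented eyes would concern me if anyone wanted retina. Drug-rich pigment clings to fresh retina and raises its apparent concentration, which is when 90 minutes in formalin earns its place.

But my sample is central cornea, which has no pigmented layer to peel away. Soaking it could simply wash out the drug I want to measure. I'll collect it fresh as usual, briefly rinsing off residual drops and keeping clear of the iris. Then I'll blot, weigh and freeze each button, and compare the vehicles by drug per gram.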